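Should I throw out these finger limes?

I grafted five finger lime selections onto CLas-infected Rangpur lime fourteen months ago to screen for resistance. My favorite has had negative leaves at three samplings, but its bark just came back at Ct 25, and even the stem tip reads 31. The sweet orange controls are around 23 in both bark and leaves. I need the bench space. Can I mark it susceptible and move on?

Keep it. Stems on infected rootstocks can test strongly positive, even at the tip, without transmitting infection. The rootstock probably supplies bacteria, and qPCR also detects dead ones.

Continue testing leaves. Graft apical budwood onto healthy sweet orange and test recipient leaves at 12 and 24 months. After taking budwood, cut back to 5 cm above the union and test new leaves 30 days later. Treat controls identically.

Discard for reproducible leaf infection or control-like transmission. If only controls turn positive, call it apparently resistant and keep monitoring, since low-level infection remains possible.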